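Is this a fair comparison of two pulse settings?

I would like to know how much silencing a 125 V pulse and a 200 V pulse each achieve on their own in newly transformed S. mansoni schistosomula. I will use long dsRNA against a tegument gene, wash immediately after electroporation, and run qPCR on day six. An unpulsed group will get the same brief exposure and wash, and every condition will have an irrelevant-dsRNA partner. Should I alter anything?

Your design fits your question. Washing is a problem when the goal is strong knockdown, which in these larvae depends on dsRNA staying in the medium. Results vary by lab, so someone with that goal should check soaking against their usual pulse. You want the pulse's own contribution, however, and leftover dsRNA would silence the gene in every group and obscure it. Your unpulsed, washed worms account for the brief exposure. Normalise each group to its irrelevant-dsRNA partner, compare both voltages with the unpulsed group, and keep the wash.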